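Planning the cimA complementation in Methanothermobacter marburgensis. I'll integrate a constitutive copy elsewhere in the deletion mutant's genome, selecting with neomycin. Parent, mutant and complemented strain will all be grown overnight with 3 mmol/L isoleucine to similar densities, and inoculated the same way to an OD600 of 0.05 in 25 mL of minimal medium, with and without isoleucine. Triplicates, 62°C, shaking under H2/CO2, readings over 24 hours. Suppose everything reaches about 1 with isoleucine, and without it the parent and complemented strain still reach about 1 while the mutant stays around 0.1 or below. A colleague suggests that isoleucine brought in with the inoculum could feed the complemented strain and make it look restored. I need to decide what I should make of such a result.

My first thought is that the carryover deserves a calculation. If the precultures reach an OD of about 1 and go in unwashed, the twentyfold dilution brings along up to 0.15 mmol/L isoleucine. A culture at OD 1 contains roughly 0.4 g/L dry mass, with perhaps 0.3 mmol isoleucine per gram, so it needs around 0.1 mmol/L. Those amounts are comparable, and I can't dismiss the suggestion on dilution alone.

But that calculation assumes efficient scavenging, as in the enteric bacteria on which auxotrophy tests were largely developed. An autotrophic methanogen may take up dilute amino acids much less effectively. Fortunately, I don't need to know its uptake kinetics, because the mutant measures what the carryover can support. It has the same preculture, density and transfer, and it manages at most about one doubling. The complemented strain manages more than four, making roughly twenty times as much new biomass or more. For carryover to explain that, inserting cimA would have to transform isoleucine uptake or storage, which is far less plausible than restoring citramalate synthase activity.

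I also ask whether the usual assumption that nutrients set the final density holds for an organism living on gas. Hydrogen supply can cap growth and make a partly restored strain finish level with the parent. That limits what equal endpoints say about equal rates, but it can't explain the mutant stopping at 0.1 when it reaches 1 with isoleucine under the same gas.

I would read this as successful complementation. The deletion causes an isoleucine requirement under these conditions, and a copy of cimA elsewhere relieves it, which argues strongly against a polar effect or unrelated mutation as the cause. The mutant's slight growth may well reflect carryover, but the complemented strain's growth to 1 reflects restored synthesis. No extra washing or passage is needed to draw that conclusion.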